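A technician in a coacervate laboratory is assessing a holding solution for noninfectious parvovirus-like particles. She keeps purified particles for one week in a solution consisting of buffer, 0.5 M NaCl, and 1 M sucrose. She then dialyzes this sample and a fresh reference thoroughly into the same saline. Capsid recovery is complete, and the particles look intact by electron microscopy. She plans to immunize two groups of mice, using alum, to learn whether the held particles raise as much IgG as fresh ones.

Question 1. Is there a specific reason to predict less IgG from the held particles?

No. Such a prediction is appropriate when virus is recovered from poly(lysine)/poly(glutamate) coacervates and injected with alum. In that situation, even unheated, fully infectious material is likely to underperform, possibly because residual chains mask epitopes or compete for the adjuvant. The evidence is limited, and those mechanisms are unproven. Her solution resembles one used to release virus from coacervates, but it contains only buffer, salt, and sugar. These particles never met the polypeptides, so a similar response is a reasonable expectation.

Question 2. Does she need to expand her design?

She does not. Groups with added polypeptides, searches for undissolved droplets, and tests of polymer competition would all investigate an ingredient that is absent. Concentrated salt and sugar could conceivably affect alum, but dialysis has placed both samples in the same saline. The week of storage is the remaining difference, and her two groups test it directly.

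Question 3. How should she carry out and interpret the comparison?

She should follow the usual procedure.

1. Choose the lowest acceptable ratio of held to fresh IgG titers before starting, and size the groups for that margin and the expected variability.
2. Measure capsid concentration after dialysis, and prepare equal antigen and alum doses.
3. Assign mice randomly, and inject and bleed both groups on the same schedule.
4. Measure IgG against native particles across serial serum dilutions.
5. Subtract the fresh group's mean log titer from the held group's, and calculate a confidence interval for the difference. Take antilogs to obtain the geometric mean ratio and its interval.

If the lower bound exceeds her margin, she can conclude that the holding solution preserved immunogenicity under these conditions. An interval that spans the margin leaves the question open.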